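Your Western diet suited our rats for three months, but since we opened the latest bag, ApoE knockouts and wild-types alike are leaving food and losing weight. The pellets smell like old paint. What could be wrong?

The fat has almost certainly gone rancid. An old paint smell is typical of oxidation, which makes food unpalatable and destroys vitamins.

Stop using that bag today, wash the hoppers, and supply the same formula from another lot, or chow temporarily. Tell your vet and weigh the rats and food daily. Eating should recover within two or three days. Continued refusal, lethargy or weight loss approaching your protocol limit needs prompt examination, and check their water supply too.

Freeze a sample, record the lot, expiry and storage history, and ask the manufacturer for replacement and peroxide testing. Keep new stock sealed and cold, at minus 20°C for long storage, and replace hopper food twice weekly. Record the exposure dates, since oxidized fat and weight loss can both shift lipid results.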